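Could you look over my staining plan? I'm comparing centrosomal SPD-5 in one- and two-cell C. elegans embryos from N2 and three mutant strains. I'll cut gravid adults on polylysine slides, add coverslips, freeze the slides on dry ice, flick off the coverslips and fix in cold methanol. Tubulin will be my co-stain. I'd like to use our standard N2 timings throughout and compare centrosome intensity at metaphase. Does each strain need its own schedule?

Your embryos are opened by freeze-cracking, and that settles the scheduling question. Flicking off the frozen coverslip breaks the eggshell mechanically, so there is no enzyme incubation whose length must suit the strain.

Separate timing is worth considering when starved L1 larvae are permeabilized with pronase. There, anecdotal observations suggest that some strains are ready in about 7 minutes while others take nearer 30, so one pilots each strain and watches for fragments and loose cells. Your protocol contains no such digestion, and those observations give you no reason to alter it.

Keep the liquid volume and coverslip pressure consistent, and move each cracked slide straight into cold methanol. Stain all genotypes together with the same antibody dilutions. Use the tubulin channel as you normally would to pick well-stained embryos at metaphase. Image with identical settings below saturation, subtract local background from each centrosome, and measure blind to genotype across independent staining days.

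Go ahead with your standard N2 timings for all four strains.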